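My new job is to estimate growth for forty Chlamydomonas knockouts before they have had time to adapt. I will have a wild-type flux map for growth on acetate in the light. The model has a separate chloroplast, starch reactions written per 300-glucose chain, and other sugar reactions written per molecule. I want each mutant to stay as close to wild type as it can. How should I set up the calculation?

I need to define "close", and my candidate measurements count different-sized packages. If I simply add their changes, moving one large package will seem no more disruptive than moving one small one. The optimizer will then favour whatever the model's author happened to bundle.

One unit of starch flux carries 300 glucose units. Linear MOMA would make changing it 300 times cheaper than if it were written per glucose, and squaring would widen the gap. Starch reactions could become an artificially easy place to absorb a disturbance. I can't tell whether that would alter these forty growth rates, or in which direction, without comparing rescaled copies, but even a lethal call could be an artefact.

Flux-summing objectives depend on reaction scaling, so I will define closeness by metabolite turnover, in which package size cancels. I'll split reversible steps in the model and the map, add up coefficient times flux for everything producing each internal metabolite, and minimize the total absolute change with the knockout imposed. The scale independence is algebra and holds for an alga, although the evidence for accuracy comes only from yeast. To test my code, I'll divide the starch coefficients by 300 and multiply their bounds and reference fluxes by 300. Growth and the minimum distance should both be unaffected.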